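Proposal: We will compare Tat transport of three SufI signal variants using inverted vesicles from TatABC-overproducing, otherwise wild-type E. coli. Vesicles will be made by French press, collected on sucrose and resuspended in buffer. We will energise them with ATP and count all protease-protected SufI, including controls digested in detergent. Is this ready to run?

Review: Folded SufI might resist protease without entering anything, but your detergent controls would catch that.

Any cell-free assay also invites the question of whether a supporting component was left behind. A mutant gene activator can fail on a lone DNA repeat yet work on the whole promoter, possibly aided by neighbours. Tat rebuilt from detergent similarly fails until the glycolipid MPIase is fused back in with diacylglycerol, each at about 5% of phospholipid.

That loss requires dissolving the membrane before transport. A French press merely breaks it into pieces that reseal, with MPIase still beside the translocase. Such vesicles need no supplement, so proceed as written, counting both protected precursor and mature SufI.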